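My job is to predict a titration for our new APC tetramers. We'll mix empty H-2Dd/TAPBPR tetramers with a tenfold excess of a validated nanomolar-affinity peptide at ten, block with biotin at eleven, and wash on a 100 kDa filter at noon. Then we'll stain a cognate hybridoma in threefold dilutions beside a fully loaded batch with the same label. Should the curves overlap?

The obvious worry is a poor peptide, but this one's binding is already established.

What catches my eye is how little time we allow for evicting a stabiliser. A protein that props a site open can make a normally tight ligand bind feebly, so replacement lags. Washing can't finish the job, because the stabiliser is still part of the large complex.

I therefore expect TAPBPR in our product and a curve shifted to the right. The top concentrations may look identical, tempting us to pass an unfinished batch.

After an hour's loading, H-2Dd retains TAPBPR through exhaustive washing and needs around 2.5 times more tetramer for half-maximal staining. Our shift may differ, given another peptide and the extra hour of blocking. I'll ask to add the tenfold excess the previous evening and hold it at 4 °C overnight. After blocking and washing, I'll run SDS-PAGE with a no-peptide lane, and titrate only once the TAPBPR band near 45–50 kDa is gone.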